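A biochemist who sees labelled single subunits on a gel naturally assumes that they were single beforehand. Yet a polysulfide-treated protein may have consisted entirely of linked pairs, whose fragile sulfur bridges probably broke during labelling. Any step that makes molecules detectable can also manufacture the form that is seen.

**Exercise**

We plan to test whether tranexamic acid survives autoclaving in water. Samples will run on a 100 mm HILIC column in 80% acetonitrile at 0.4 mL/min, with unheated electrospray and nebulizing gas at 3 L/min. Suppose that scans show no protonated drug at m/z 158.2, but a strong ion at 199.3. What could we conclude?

**Solution**

Ionization, like labelling, acts on the sample before we see it, so it can deplete one form and supply another. Here the extra 41 units match acetonitrile. With this kind of source, faster flow and more nebulizing gas can move almost all the drug's signal into its acetonitrile adduct, probably helped by incomplete desolvation. Total signal may even grow. Intact drug could thus be reported as destroyed.

Conclude nothing about degradation until an unautoclaved standard has gone through the same column. Record both ions, then try 0.1 mL/min with nebulizing gas at 1.5 L/min. Expect the adduct to dominate even with strong drying. Unlike the misleading gel band, it can measure the original substance well, with a roughly sixfold lower quantification limit in plasma. Compare treated and untreated solutions using 199.3 → 95.1, calibrated against the isotope-labeled standard's adduct.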